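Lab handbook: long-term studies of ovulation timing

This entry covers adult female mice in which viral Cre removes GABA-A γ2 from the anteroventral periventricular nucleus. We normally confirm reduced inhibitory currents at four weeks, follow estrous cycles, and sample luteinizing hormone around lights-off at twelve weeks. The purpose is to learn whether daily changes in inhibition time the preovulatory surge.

1. Collect brains at four, eight and twelve weeks. Adult γ2 deletion can look clean initially, then kill neurons by eight to twelve weeks. This nucleus needs checking because the evidence comes from another.
2. Stain for cleaved caspase-3 and count neurons without relying on the reporter. Recordings miss dead cells, and a lesion could itself abolish the surge.
3. Test timing by replacing γ2 in adults with a Cre-activated constitutive copy, which should preserve inhibition while removing the gene's rhythm.
4. Confirm constant, near-normal protein and endpoint survival before attributing hormone changes to signaling.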